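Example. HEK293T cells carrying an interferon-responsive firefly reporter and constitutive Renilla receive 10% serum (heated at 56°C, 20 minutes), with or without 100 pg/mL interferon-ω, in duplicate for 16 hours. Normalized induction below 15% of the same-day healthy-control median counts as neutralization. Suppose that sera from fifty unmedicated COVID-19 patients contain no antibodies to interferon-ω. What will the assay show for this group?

The obvious expectation is that all fifty sera will score as non-neutralizing. With no antibody to intercept it, interferon-ω will bind its receptor, activate JAK–STAT signalling and induce firefly luciferase. Normalized induction should scatter around the healthy-control median.

Serum contains much besides antibodies, however, and serum from sick people differs from that of healthy donors. Could something else suppress the reporter? To create a false positive, it would have to remove more than 85% of the normalized response while the serum is diluted tenfold.

Complement could injure the cells, but heating at 56°C largely inactivates it. General toxicity, poor growth or reduced protein synthesis would lower Renilla as well as firefly, so the ratio corrects for much of their effect. A JAK inhibitor could selectively block the response, but these patients are unmedicated. Inflammatory cytokines and soluble interferon receptor might shift the signal somewhat, but at their diluted concentrations they are unlikely to come close to abolishing it.

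The patients' own interferon also deserves a rough estimate, since it could raise the unstimulated baseline and reduce fold induction. Circulating type I interferon in COVID-19 is commonly in the range of tens of picograms per millilitre or less. After dilution, that contributes a few picograms per millilitre against the 100 pg/mL added. An unusually high level would be apparent in the wells without added interferon, and the stimulated wells would still be bright.

These effects can widen the spread among patients, but the cutoff requires a fall of nearly sevenfold, far beyond ordinary variation between sera. The expectation therefore holds. The group will show clear interferon-ω induction, broadly similar to that of healthy controls, and the expected number of neutralizing sera is zero out of fifty.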